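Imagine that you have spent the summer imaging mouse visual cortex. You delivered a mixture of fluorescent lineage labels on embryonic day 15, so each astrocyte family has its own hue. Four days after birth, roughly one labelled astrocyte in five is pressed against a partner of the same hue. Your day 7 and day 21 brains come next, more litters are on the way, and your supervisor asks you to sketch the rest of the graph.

Draw a horizontal line at about 20%. Most of you wanted a plunge, because division has nearly finished by day 21, and you would have come out severalfold too low. The number of these pairs, which we call doublets, depends on how fast they form and how fast they come apart. Both slow down together. Early sisters travel away from each other, while later ones move less and some seem to stay put. Even the growth of their territories does not clear the pairs away.

How would you test that line? First, establish who is related. Use hues with a frequency under 2% and cells less than 600 µm apart, calibrating that distance on your rarest hues.

Second, find sisters whose separation in three dimensions is less than your average nuclear diameter, around 6 µm. In each animal, divide the cells in doublets by all the labelled astrocytes you scored and multiply by 100. Keep day 21 in the series, because it exposes the pairs that last.

Third, and this deserves most of your effort, measure separation itself. Give EdU either 24 or 48 hours before fixation on day 4, do likewise for day 7, and measure the gaps between EdU-positive sisters. The longer delay should give wider gaps, which shows movement. The older pups should have much narrower gaps, averaging under one territory diameter, which shows slowing.

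Fourth, stain for Ki67. Some doublets will be negative even in the first week, although that cannot tell you when they were born.

Fifth, compare depths. If doublets were newborn, they would lie where EdU-positive pairs lie. Expect instead doublets at every depth and EdU-positive pairs mostly in upper layers.

Finally, quote EdU or Ki67 whenever you discuss proliferation. The evidence for stalling is modest and comes from fixed tissue, so repeat these checks for older, injured or noncortical samples.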